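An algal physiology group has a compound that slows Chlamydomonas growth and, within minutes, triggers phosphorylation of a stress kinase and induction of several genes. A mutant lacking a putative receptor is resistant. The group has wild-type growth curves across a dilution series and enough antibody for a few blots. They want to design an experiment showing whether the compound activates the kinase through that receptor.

Treat both strains with vehicle and about 1, 10 and 100 times the concentration that inhibits wild-type growth by 90%, and judge the receptor at the lowest doses giving a clear wild-type signal.

To see why, let x be concentration divided by that inhibitory value. Suppose the receptor contributes Ax/(K + x) to the signal, while a less sensitive route contributes Bx/(L + x). Here A and B are maximum responses, K and L are half-maximal doses, and L greatly exceeds K.

If the receptor mediates growth inhibition, it should already be active near x = 1. The second term is then small, and the mutant looks flat. As x approaches L, the receptor term has leveled off while the other keeps rising. The mutant now responds, and a lone high dose understates the receptor's role. Resistance cannot exclude this, because a brief signal need not stop growth.

This model is illustrative, and the alga may have no second route. The series checks that within the tested range. Measure phosphorylation and transcripts against each strain's vehicle and untreated wild type, then report the doses over which dependence holds.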